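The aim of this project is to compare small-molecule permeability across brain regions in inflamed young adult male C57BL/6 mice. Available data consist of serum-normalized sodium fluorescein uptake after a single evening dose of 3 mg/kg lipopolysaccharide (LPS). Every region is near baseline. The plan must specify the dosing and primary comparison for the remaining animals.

Give 2 mg/kg LPS intraperitoneally on each of two successive evenings, one hour after lights-off, and measure fluorescein uptake 24 hours after dose two. Simply enlarging the single injection is unlikely to help, since leak may emerge only around 5 mg/kg, where mice also start dying. Repeating the smaller dose should make leak consistent while keeping mortality negligible.

The primary comparison will be regional uptake against identically timed vehicle controls. Because results are inconsistent between laboratories, full enrollment will wait until a small pilot confirms both survival and increased uptake.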